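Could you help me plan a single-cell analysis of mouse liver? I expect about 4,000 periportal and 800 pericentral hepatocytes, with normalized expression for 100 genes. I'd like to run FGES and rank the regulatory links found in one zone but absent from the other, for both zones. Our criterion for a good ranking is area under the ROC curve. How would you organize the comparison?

Build three collections of graphs, recording the fraction in each that contains a given link.

1. Get A from bootstrap samples of 4,000 periportal cells, drawn with replacement.
2. Get B from bootstrap samples of 800 pericentral cells.
3. Get C from repeated subsets of 800 periportal cells, drawn without replacement.

Score periportal-only links as A − B and pericentral-only links as B − C. It's tempting to equalize cell counts for both questions, but on your criterion A − B is as good as or better than C − B. Equalizing ties or wins when you're looking for the rarer population's links.

Treat high periportal scores as leads, since a weak link common to both zones can go undetected in 800 cells.

In biomedical data, support for this recipe comes from artificially introduced differences and doesn't yet extend to naturally distinct cell populations. Simulate liver-like data with known links at your cell counts, and score both schemes both ways. If either is never worse, use it throughout. If they divide as expected, report A − B and B − C.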